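Why might an assay miss something that is there? Chemists measure cellulose by dissolving it in acid and assaying the sugars released. Some coarse powders yield too little glucose after the customary hour, probably because acid enters their tightly packed grains slowly.

Microbiologists find antibiotic producers by their ability to extinguish luminous bacteria. When those bacteria are set in agar, a rim can keep glowing and conceal the hit, probably because greasy antibiotics travel poorly through the gel. Both readings depend on something completing a journey.

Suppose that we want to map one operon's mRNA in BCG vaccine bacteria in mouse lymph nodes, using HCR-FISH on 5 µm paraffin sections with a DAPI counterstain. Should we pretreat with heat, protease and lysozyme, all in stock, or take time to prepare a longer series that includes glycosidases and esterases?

Here the traveller is the probe, and the obstacles are the capsule and mycolic acids. The short treatment targets neither, so transcribing cells may look silent. Extra time helps with cellulose, but extra lysozyme probably won't suffice, because its substrate lies beneath those layers.

Prefer the longer series, which works inward. Under RNase inhibition, apply capsule glycosidases, 1% SDS, proteinase K, achromopeptidase and 0.2 M HCl, the last for 2.5 minutes. Give two hours of the esterases TDM hydrolase and lysin B, one of lysozyme, and finally heat retrieval. This *M. tuberculosis* method has mixed results across laboratories and is untested in BCG, so first compare both treatments on a reliably expressed mRNA.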